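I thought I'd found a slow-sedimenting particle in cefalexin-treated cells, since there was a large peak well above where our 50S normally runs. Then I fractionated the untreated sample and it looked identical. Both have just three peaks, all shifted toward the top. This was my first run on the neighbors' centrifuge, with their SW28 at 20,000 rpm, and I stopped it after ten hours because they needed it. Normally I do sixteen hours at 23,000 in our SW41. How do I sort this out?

Your gradients were almost certainly underspun, and the three peaks are ordinary 30S, 50S and 70S. The identical untreated profile means this run gives no evidence of a cefalexin particle.

The k factor is about 480 for the SW28 at 20,000 rpm and about 395 for the SW41 at 23,000. Sedimentation scales with time divided by k, so you got roughly half your usual amount. That puts the 70S, probably your large peak, a little beyond where the 30S normally sits.

Here is how I'd repeat it:

1. Run treated and untreated lysates together, ideally in your SW41 for the usual sixteen hours at 23,000 rpm, so you can compare them with earlier traces. Leftover lysate is fine if it was snap frozen and kept at −80°C.

2. If you need the SW28, use about twenty hours at 20,000 rpm, fifteen at 23,000, or ten at 28,000, with your usual sucrose range and temperature. The last fits the neighbors' time slot, but it is the rotor's maximum, so check that theirs hasn't been derated. Expect to adjust the time slightly after the first run.

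3. Load about three times your usual material in the SW28, since its tubes hold roughly 38 mL against 13 mL. Compare traces by fraction of gradient length, because collection times and volumes won't match.

4. If you want to confirm the assignments now and kept the fractions, extract RNA from each peak and run an agarose gel. From the top, you should see mainly 16S, mainly 23S, and then both.

I'd expect the repeat profiles to match each other too, since cefalexin blocks septal wall synthesis and has no established direct effect on ribosome assembly. Check for filaments under the microscope before harvesting, so you know the drug worked and can trust a negative result. If a peak does resolve near 40S, check for lysis and sample earlier before calling it a precursor. Long, cold exposure to vancomycin can put one there, possibly through lysis, though cefalexin may not do the same.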